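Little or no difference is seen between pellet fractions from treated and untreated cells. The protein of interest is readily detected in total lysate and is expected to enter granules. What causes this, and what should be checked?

Most often, the granules are dissolving during harvest or lysis, or the protein is washing out of them. Start by checking whether both pellets are nearly empty or both are full. Blot total, supernatant, pellet and any discarded clearing pellet at equal cell equivalents, including a severe heat shock sample. Probe for a granule marker (G3BP1 or yeast Pab1) and a soluble marker (GAPDH or Pgk1), and image cells from the same treatment.

If foci are visible and the marker pellets but your protein doesn't, it is probably loosely bound. This can happen after mild stress even if it pellets well after severe heat, so an empty pellet doesn't rule out recruitment. Harvest quickly without stress-free washes, lyse in a small volume with 50 to 100 mM salt, about 0.1% NP-40 and RNase inhibitor, and spin immediately. Failing that, crosslink cells before lysis with 0.1 to 0.5% formaldehyde for 10 minutes, or for yeast start with 1% for 1 hour on ice. Quench with 0.1 M glycine, and heat fractions in sample buffer at 95°C for 20 minutes to reverse the crosslinks. Fixation may not rescue every protein and can trap others nonspecifically, so require enrichment over identically fixed untreated cells, with the soluble marker still in the supernatant. Bright foci can also hold just a few percent of a protein, so try loading five to ten times more pellet.

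If the marker doesn't pellet either, suspect the separation. Confirm that the centrifuge is set in g rather than rpm, and try 20,000 g for 15 minutes, or 100,000 g for 20 minutes for small assemblies. Signal in the clearing pellet means you are discarding granules, so reduce that spin to about 500 g. If there are no foci, check the stressor, dose and timing, and omit cycloheximide pretreatment, which blocks stress granule formation.

If both pellets are full, background is hiding the shift. A soluble marker in the pellet indicates unbroken cells or carryover, so improve lysis and wash once. Otherwise, your protein may be aggregating through overexpression or sedimenting with ribosomes, membranes or chromatin. Try endogenous expression, EDTA to dissociate polysomes, or mild detergent for membranes.

Compare the fraction pelleted across three replicates, and avoid loading equal protein from each pellet, which can normalise away the difference. If recruitment is clear only by microscopy, use quantitative imaging as your readout.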